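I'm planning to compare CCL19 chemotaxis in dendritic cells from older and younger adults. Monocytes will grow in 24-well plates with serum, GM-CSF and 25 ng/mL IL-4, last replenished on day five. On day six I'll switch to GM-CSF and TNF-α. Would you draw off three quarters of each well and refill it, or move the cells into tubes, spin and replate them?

The first method leaves a fraction of the old medium, and whether a fraction is harmless depends on the potency of its contents. A regulator used far above its effective concentration can survive substantial dilution with much of its influence intact.

For you, a quarter could mean roughly 6 ng/mL of IL-4. This cytokine happens to oppose TNF-α maturation, lowering CCR7 even at 1 ng/mL. Migration is therefore likely to read low in both groups. Donors also vary in their susceptibility, so what looked like a difference in migratory capacity could partly be a difference in sensitivity to IL-4.

Use the tubes, and add washes so that the IL-4 is really gone. Take the floating cells along with those you rinse off the plastic. After the first spin, discard the supernatant and wash two or three times, filling each tube with cytokine-free RPMI. Replate for 48 hours in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, keeping the number of washes identical for every donor.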